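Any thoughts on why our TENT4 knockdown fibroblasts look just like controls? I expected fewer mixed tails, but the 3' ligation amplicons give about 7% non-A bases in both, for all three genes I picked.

My best bet is that the 7% is mostly technical background. Real mixed tails are still overwhelmingly A, so that much non-A across three genes and both conditions could easily bury a knockdown effect.

The likeliest source is sequencing error, since base calls deteriorate in long homopolymers. Next is your script counting UTR, adapter or UMI bases as tail. To separate them, inspect about 50 raw reads and plot each non-A base and its quality by tail position. Poor calls that accumulate along the read suggest sequencing error, while confident calls clustered at the boundaries suggest trimming, alternative cleavage or real terminal uridylation. Ligation amplicons may also overstate U at the start of the tail. Reanalysis can't exclude that bias, so if your signal sits there, check it against ribodepleted RNA-seq reads spanning the UTR-tail junction in the same samples.

Reanalyse with the boundaries set by the genome and adapter, keeping bases at Q30 or better if this is Illumina. Using the read that enters from the adapter, score the fraction of tails with G in the last few positions. Count U separately and exclude tails under about 25 nt, where TUT4/7 uridylation dominates.

If the background drops and the samples still match, look at the knockdown. TENT4A and TENT4B are partly redundant, so you need to deplete both, ideally by 80% or more for about 72 hours, with protein confirmation where possible. Your three genes could also be weak targets, so add a few known TENT4 targets.

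For the next run, use three biological replicates, minimal PCR cycles and, on Illumina, about 20% PhiX. Most usefully, spike in a synthetic RNA with a defined pure tail of about 60 As before ligation. If that also reads near 7%, you have measured your error floor. Avoid tailing it with poly(A) polymerase, which can introduce other bases.

Should the result remain flat, try RG7834, which inhibits both enzymes, at around 1 µM for 48 hours against DMSO. Compare tail lengths too, since shortening may be easier to detect than lost Gs.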